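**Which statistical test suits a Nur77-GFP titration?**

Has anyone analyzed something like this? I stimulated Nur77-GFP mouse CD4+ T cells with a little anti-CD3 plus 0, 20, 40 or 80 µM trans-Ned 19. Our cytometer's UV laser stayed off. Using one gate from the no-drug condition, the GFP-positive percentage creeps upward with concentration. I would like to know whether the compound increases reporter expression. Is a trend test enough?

**Best answer:** A trend test cannot distinguish GFP from light emitted by your drug. Trans-Ned 19 can show up in that detector with UV off, nudging dim cells past a fixed threshold in a repeatable, concentration-dependent way. That observation rests on one lab's work, so test your own machine.

Run the titration again with T cells lacking GFP beside your reporters, keeping stimulation, timing, washes and voltages the same. Give every dose its own threshold, at the 99.5th percentile of its GFP-free cells. Your 40 µM reporters are then judged only against 40 µM negatives, and so on. For brightness, subtract those negatives' median using untransformed values. Inspect your other channels as well.

As a check, find the fraction f of treated negatives exceeding the no-drug threshold. If real positives clear it, (observed − f)/(1 − f) should approximate your newly gated result. If the negatives never move, one gate is fine.

Then run your trend test. Back up any remaining increase with a nonfluorescent readout and with BZ194 at around tenfold higher doses, and monitor division, which your upper concentrations may inhibit.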